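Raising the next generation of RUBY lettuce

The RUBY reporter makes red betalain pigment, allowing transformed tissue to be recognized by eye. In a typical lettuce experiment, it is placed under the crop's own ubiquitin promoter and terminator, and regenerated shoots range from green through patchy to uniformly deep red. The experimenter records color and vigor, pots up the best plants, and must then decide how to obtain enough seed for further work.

Seed forecasts should follow color. Ordinary lettuce gives a thousand seeds or more, but a uniformly deep red plant should be budgeted at 0–50 from selfing. Neither vigorous growth nor yellow pollen guarantees more. Such plants appear to be male sterile, although they can serve as mothers. The metabolic cost of pigment is one unproven explanation.

The remedy has to be ready before flowering. Sow wild-type lettuce in succession, and wipe its pollen onto the red plants' stigmas as soon as their first heads open. Label these heads and gather them after about two weeks, allowing the remainder to self. Crossing still yields only tens of progeny per line, so raise at least double the lines required and retain patchy plants, which are usually fertile.

Where RUBY is merely a marker, use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, whose pink plants generally set seed. The 35S promoter is a poor substitute because it often silences in lettuce.

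These expectations rest on limited material. Check transplant survival and seed set in every new cultivar.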